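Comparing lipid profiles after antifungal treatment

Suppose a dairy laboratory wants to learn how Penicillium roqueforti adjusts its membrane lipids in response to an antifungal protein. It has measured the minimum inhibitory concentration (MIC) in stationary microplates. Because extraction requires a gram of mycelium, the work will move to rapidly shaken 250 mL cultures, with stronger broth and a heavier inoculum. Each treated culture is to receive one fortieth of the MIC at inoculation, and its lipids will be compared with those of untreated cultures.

Lipid profiles come from harvested mycelium, which here must develop from spores already exposed to the protein. With strong shaking, roughly MIC/60 can abolish that growth, and even MIC/130 can leave almost nothing, despite extra nutrients and spores. Multiplying empty flasks gains nothing. Since these ratios rest on one protein and one fungus, run a pilot under the exact production conditions, using twofold steps from MIC/16 to about MIC/1,000 and an untreated control. Choose by weight a reproducibly inhibitory dose that leaves enough material. If only immediate changes matter, treat pregrown mycelium for one to three hours instead.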